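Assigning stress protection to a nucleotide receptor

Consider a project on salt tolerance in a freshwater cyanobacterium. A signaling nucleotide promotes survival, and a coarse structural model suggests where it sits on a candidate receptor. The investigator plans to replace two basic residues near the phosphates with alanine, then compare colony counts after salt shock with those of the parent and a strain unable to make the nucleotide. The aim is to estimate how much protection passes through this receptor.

Such a comparison measures the receptor's contribution only if the substitutions disable the site. Two mutants of one pocket can give very different answers. At ppGpp Site 1 of E. coli RNA polymerase, the long-used allele has a modest effect on survival after DNA damage, which may reflect continued binding. The guanine-pocket allele β′ K615A I619A D622A Q623A, with ω preserved, almost reproduces the sensitivity of cells without ppGpp and is the proper choice for disabling that site.

For an unfamiliar receptor, begin with the protein. Purify the normal and altered forms, titrate each against a fixed amount of labeled nucleotide, and compare the fractions bound. Note whether the normal protein reaches saturation, since an assay that falls short can overlook weak binding by the mutant. Where binding remains, a reasonable next attempt is to remove the contacts that recognize the base and repeat the titration.

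These steps deserve particular attention when the design rests on a low-resolution structure and the mutant is much healthier than cells lacking the ligand. In the cyanobacterial project, the investigator should assay the double-alanine protein first and take it into the salt experiment only once loss of binding is confirmed.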